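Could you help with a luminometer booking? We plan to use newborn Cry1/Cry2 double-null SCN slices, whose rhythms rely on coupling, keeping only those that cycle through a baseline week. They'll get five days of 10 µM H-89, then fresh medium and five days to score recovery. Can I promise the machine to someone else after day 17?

Weak starting rhythms would be the usual worry, but your baseline selection covers that.

I'd look instead at the fixed deadline for restarting a collective rhythm. Tissue without working cellular clocks can remain stalled after a reversible treatment is withdrawn, although normal tissue resumes promptly. If your slices do this, surrendering the machine on day 17 would turn recoverable slices into apparent failures.

The precedent is Bmal1-null SCN. After days in H-89 or MDL-12,330A, it usually stays arrhythmic after one medium change and restarts only after another, whereas wild type recovers at once. The evidence is slim, the reason is unknown, and Cry mutants may differ, so you need to check.

Book through day 24 at least. On day 17, move the inserts into fresh, warm, drug-free medium with luciferin, doing the same for vehicle controls, and record for another week. Repeated peaks appearing only then would show that the shorter booking underestimates recovery.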